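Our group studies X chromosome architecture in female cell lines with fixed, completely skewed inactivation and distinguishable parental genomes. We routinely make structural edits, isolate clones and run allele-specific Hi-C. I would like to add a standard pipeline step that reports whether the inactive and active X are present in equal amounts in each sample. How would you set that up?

Build the step around interchromosomal contacts. Ordinary coverage includes intrachromosomal pairs, which can raise the apparent Xi/Xa ratio by something like a tenth or a fifth with no chromosome gain. Edited clones may be affected more than their parent, making the parent an unreliable denominator.

Have the pipeline deduplicate, require mapping quality of at least 30 on both sides, and discard all cis pairs and pairs between X homologs. It should genotype every remaining end independently of its mate. For chromosome c, call the counts from the Xi-contributing parent I(c) and those from the other parent A(c). After excluding autosomes with outlying I/A values, sum over the rest:

Xi/Xa = [I(X)/A(X)] / [ΣI(c)/ΣA(c)].

Flag samples that stray further from 1 than their equally normalized autosomes do. Also print the ratio for all pairs and for cis pairs, since an excess absent from trans points to a contact artifact.

Support for this comes from only a few related lines, so validate your protocol against genomic DNA or ChIP input. Distinguishing 1:1 from 2:2 still requires cytogenetics.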